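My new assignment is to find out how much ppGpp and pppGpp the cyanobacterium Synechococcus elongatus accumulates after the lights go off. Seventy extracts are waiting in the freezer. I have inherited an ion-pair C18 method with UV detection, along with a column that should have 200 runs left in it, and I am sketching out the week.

I should flush with 50 mM EDTA, pH 8.0, now and roughly every 20–25 runs, checking pH tolerance first and rinsing with 5% acetonitrile on either side. Otherwise ppGpp may split and read low by run 30–50, probably from retained divalent metals that solvent cleaning leaves behind. That timing comes from E. coli, so I will watch a standard every ten runs. Washing also cannot guarantee detection. If realistic spikes in my extracts are not measurable, I will move ppGpp and pppGpp to their own anion-exchange run.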